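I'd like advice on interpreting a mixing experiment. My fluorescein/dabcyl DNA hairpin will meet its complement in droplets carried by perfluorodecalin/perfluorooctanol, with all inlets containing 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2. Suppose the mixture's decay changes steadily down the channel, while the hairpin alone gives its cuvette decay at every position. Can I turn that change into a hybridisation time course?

Yes, treat the change as a reaction between the strands. Droplets in this carrier do distort the hairpin's decay when salt is low, even though cuvette measurements show no salt effect. Your inlets all contain 150 mM NaCl, however, which removes that distortion. A hairpin-only control that stays constant and agrees with the cuvette also shows that travelling in droplets does not produce the change by itself. Keep your buffer, convert each channel position to time since mixing using the droplet speed, and fit the time course as you intended.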